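In small-RNA sequencing of mouse spleen infected with lymphocytic choriomeningitis virus (LCMV), viral reads peak at 20 nt rather than 22 nt. The peak comes from reads with one non-templated 5′ G plus 19 nucleotides matching a segment terminus, and RISC purification with TraPR enriches them. In TraPR libraries from infected embryonic stem cells, abundant 21-nt terminal reads shift the apparent siRNA peak to 21 nt. Counting every 21–23-nt viral read may therefore overestimate siRNAs.

1. Map 18–32-nt reads to a joint host and viral reference with complete termini, allowing soft-clipping. Workable STAR settings are at least 16 matched bases and a mismatch fraction of at most 0.1. Include up to three soft-clipped bases in read length, count multimappers once, and express counts per million 18–32-nt reads.

2. Flag reads starting at any segment terminus with a non-templated 5′ G. It appears as a trailing C in reverse-strand records. Check whether your reference already includes it.

3. Keep the termini. Assess 22-nt phasing on each strand within the terminal 100 nt as well as across the segment, because whole-segment analysis can hide a strong terminal signal. Reads stacked at the terminus share one register whatever produces them, so look for further 22-nt steps inward before taking phasing as evidence of Dicer processing.

4. Compare 21–23-nt counts, length peaks and phasing with and without flagged reads in each replicate. This shows whether flagged reads affect your conclusion, but not what produces them. If they consistently do, reporting both counts is the first thing to try. It isn't established that filtering improves the estimate.

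The 20-nt species occurs in Dicer-null stem cells, but Dicer independence isn't established for the 21-nt reads. Breakdown of viral mRNA ends is a possible source. The reads could instead come from genome and antigenome ends, which gain an extra G, and longer ones could include true siRNAs.

These terminal reads are known for LCMV Armstrong in mouse spleen and embryonic stem cells, and aren't established elsewhere. Ordinary counting works for hairpin-derived siRNAs and for detecting large LCMV siRNA increases in stem cells with abundant truncated Dicer. Internal reads need no flag, but still need length, strand and phasing checks.

If removing flagged reads changes no conclusion, use the ordinary count with those checks. Otherwise, report both counts. Reject flagged 21–23-nt reads as siRNAs only if they persist at similar levels in total small RNA from matched Dicer-null cells, normalized to spike-ins and viral RNA load because Dicer loss removes most miRNAs.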